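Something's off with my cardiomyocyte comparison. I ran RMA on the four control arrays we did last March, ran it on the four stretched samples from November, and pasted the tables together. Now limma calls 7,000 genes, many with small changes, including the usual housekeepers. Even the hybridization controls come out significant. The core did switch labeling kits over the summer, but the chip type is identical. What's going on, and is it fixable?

You have a batch effect, and it is completely confounded with stretch. Running RMA separately gave each set its own intensity distribution and probe effects, while the new labeling kit probably added gene-specific biases. The hybridization controls are spiked in after labeling, so their significance cannot be biological.

First, run RMA on all eight CEL files together. That removes the artifact of separate processing and may shrink the list considerably, but the remaining genes could still reflect kit, date or cell preparation. Neither ComBat nor a batch term in limma can separate those from stretch, because no batch contains both conditions.

The real fix needs new arrays. If you have RNA left, check its integrity, then relabel and hybridize all eight together. A cheaper option is to rerun two or three from each group together and model batch, accounting for the repeated samples with duplicateCorrelation. If the cultures themselves were also months apart, repeat the experiment instead, splitting each of four preparations into stretched and static wells on identical membranes and including preparation in the model.

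If more arrays are impossible, check an MA plot of the group means, since even joint RMA can leave intensity-dependent skew. If it bends, subtract from each array a lowess curve fitted to genes whose ranks are stable across all eight. Gene-specific batch effects will remain, so treat the largest changes as candidates and test them by qPCR in fresh paired cultures. Include Nppb, Nppa and Ankrd1 to confirm that the stretch worked.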